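It is easy to blame maternal separation when early-weaned mouse pups on recovery gel are small and have high stress hormone. But pups treated the same way and fed moistened chow stay near normal, so poor nutrition is possibly responsible. In general, an inadequate diet can masquerade as harm from a procedure.

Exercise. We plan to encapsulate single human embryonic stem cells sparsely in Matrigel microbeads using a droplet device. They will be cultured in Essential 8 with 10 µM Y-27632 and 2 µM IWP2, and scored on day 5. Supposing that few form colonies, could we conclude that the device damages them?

Solution. The procedure is tested on just one minimal diet, so any deficiency would be charged to the procedure. Encapsulation matches separation, and albumin-free Essential 8 matches the recovery gel. Damage could be overestimated and a sound device discarded, so the conclusion would not follow.

Even when embedded by hand, sparse cells in this medium can die despite Y-27632. Adding albumin can give survival comparable to 10% CloneR, by an unknown route. Laboratories disagree on the benefit, and in microbeads it is only a suspicion. Seed both device-made and hand-mixed gels with 10 µM Y-27632 and IWP2, with and without 1% serum albumin for the first 24 hours, in triplicate. Judge the device by comparing the two kinds of gel in whichever medium supports the hand-mixed cells better.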